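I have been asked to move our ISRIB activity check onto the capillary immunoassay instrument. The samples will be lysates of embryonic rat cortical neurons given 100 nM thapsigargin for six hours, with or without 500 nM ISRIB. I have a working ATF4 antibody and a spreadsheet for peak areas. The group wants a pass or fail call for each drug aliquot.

A quick call from ATF4 peaks could fail good aliquots. On any instrument, these neurons can keep nearly all their ATF4 while ISRIB partly restores translation. I will therefore pass aliquots on ATF4 suppression in HEK293 cells. To establish activity in neurons, I will measure homopropargylglycine incorporation in sister wells and look for recovery toward vehicle levels. A PERK inhibitor, which should shrink the neuronal peak, will show that suppression is detectable. Support for this split is slim and varies between labs, so I need to check it in our cultures.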